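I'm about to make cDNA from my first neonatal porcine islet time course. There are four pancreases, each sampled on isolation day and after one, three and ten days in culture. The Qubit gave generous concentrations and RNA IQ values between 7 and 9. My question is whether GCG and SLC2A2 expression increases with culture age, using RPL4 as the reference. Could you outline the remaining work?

Hold off on the cDNA, because those IQ values cannot establish that this RNA is intact. The dye score can flatter samples that are too fragmented to quantify. On isolation day and the day after, expect RNA integrity numbers (RIN) of roughly 2 to 3. Acinar cells are the likely culprit, and as they disappear, better RNA can look like increased expression, even after RPL4 normalization.

First, get Bioanalyzer traces for all sixteen extracts, and set them beside any notes on acinar contamination.

Second, compare days only where integrity is both sufficient and alike. Aim for RIN 7 or better, regard 5 to 7 as borderline, and reject lower values. Keep any early sample that passes.

Third, run a pilot with equal input from your best through worst extracts, plotting raw RPL4 Ct against both RIN and IQ. This tests your cutoff and IQ itself, whose weakness is only thinly documented.

Finally, begin the analysis at day 3 if the earlier points fail. Should you need them, use short amplicons and call those results exploratory. List RINs and omitted samples by day.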